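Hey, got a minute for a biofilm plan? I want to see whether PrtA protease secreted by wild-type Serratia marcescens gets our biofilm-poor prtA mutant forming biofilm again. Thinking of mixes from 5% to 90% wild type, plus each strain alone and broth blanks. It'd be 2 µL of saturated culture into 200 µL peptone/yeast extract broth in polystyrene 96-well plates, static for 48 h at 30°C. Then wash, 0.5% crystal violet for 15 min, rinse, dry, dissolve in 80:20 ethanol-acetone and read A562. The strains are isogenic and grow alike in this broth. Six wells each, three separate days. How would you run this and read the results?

I'd run it as planned, and read rescue as mixes making more biofilm than their wild-type share predicts. Match the starter ODs, premix at 5, 10, 25, 50 and 90% wild type, fill the edge wells with broth and wash everything identically.

Subtract the blanks, scale each day's mutant to 0 and wild type to 100, and plot against starting percentage, treating days as your three replicates. Without rescue, expect roughly a straight line, with 10% wild type giving about 10. With rescue, the curve should rise early and level off near wild type, because secreted PrtA can reach mutant cells throughout the well.

Could wild type simply take over? A 1:100 inoculum allows only about seven doublings, and going from 5% to even half the population would take about four more doublings than the mutant manages. Isogenic strains that grow alike in this broth are very unlikely to do that. If 5 to 10% wild type restores most of the staining, that's good evidence of rescue by the secreting cells.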